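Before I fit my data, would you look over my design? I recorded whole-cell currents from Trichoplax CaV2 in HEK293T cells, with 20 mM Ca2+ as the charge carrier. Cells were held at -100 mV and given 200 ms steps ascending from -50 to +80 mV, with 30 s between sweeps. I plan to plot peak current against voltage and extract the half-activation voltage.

Your design is suitable. Ascending steps mislead with this channel when Ba2+ carries the current, because responses then shrink pulse by pulse unless each step follows 50 ms at -200 mV. You used Ca2+, in which the currents are stable at 30 s intervals, so you need no prepulse.

Plot the leak-subtracted peaks as planned. Convert them to conductance using G = I/(V − Vrev), normalize, and fit a Boltzmann function for each cell. Expect the largest current around +20 mV and half-activation around +5 mV.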